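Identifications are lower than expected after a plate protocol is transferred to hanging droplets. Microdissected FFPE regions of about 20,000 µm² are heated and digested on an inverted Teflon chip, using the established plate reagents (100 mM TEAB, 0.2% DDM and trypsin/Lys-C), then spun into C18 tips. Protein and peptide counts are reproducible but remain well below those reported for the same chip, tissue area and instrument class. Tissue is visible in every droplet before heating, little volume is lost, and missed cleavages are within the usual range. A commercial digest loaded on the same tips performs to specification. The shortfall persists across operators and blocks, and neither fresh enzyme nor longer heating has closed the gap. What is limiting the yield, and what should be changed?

The likeliest limit is the 0.2% DDM carried over from the plate protocol. In wells it reduces adsorption to plastic, but on Teflon it offers less benefit and can spread the droplet, increasing surface contact. It is also retained on C18 and can interfere with peptide recovery or ionisation. A clean commercial digest would reveal neither problem.

Even low doses can cost identifications in hanging droplets, and 100 mM TEAB may add to the shortfall, so start from about 13 µL of plain 25 mM TEAB. The effect of DDM varies between labs, so check it on your own tissue.

1. Compare 0, 0.02% and 0.2% DDM in 25 mM TEAB with the current mix on adjacent regions, with about five replicates each, searching the conditions separately. Keep detergent out of the enzyme diluent, and adopt TEAB alone if it gives the best peptide counts and signal.
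2. Alongside these, load the commercial digest with and without the equivalent amount of DDM. A drop implicates the tips or LC-MS, whereas a drop only after incubation on the chip implicates the surface.
3. If neither DDM nor buffer strength makes a difference, suspect incomplete transfer. Rinse each position with a few microlitres of 0.1% formic acid and run the rinse separately. If it contains substantial peptide, pool a rinse routinely. Also make sure the digest is acidified and the tips stay wet during spinning.

If the gap remains, compare section thickness, tissue type and search settings with the published work, especially library use and matching between runs. Keep valuable samples on the plate protocol until the chip matches it side by side.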